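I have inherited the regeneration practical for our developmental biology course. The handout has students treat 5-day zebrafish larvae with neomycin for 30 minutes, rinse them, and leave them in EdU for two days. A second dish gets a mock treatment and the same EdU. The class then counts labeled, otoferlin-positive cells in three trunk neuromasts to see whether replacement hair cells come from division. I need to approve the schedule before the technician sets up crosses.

EdU marks only cells that replicate their DNA while it is available, along with their descendants. So I need to know where the burst of replication falls relative to the students' incubation.

It should peak some 12 to 21 hours after injury. If the fish sat in gentamicin for a whole day, that could come before the rinse, and precursors might produce hair cells without ever taking up label. I would then supply EdU with the drug.

This handout calls for just 30 minutes of neomycin. The larvae will have been in EdU for many hours when proliferation peaks, and they will stay there well beyond it. The schedule is sound, and I will approve it as written.

Students should score the same three neuromasts in every fish, work through the full stacks, and calculate one mean per larva before comparing dishes. I will remind them that mock-treated fish also gain labeled hair cells through growth, so their evidence for regenerative division is the excess in the neomycin dish.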